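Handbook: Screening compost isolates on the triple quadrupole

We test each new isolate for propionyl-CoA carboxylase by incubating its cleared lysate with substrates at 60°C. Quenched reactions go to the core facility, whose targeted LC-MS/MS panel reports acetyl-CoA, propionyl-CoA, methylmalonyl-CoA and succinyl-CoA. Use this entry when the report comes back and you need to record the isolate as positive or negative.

1. Withhold any negative call until you have looked for free methylmalonate. Hot lysate can hydrolyze methylmalonyl-CoA before it builds up, and an acyl-CoA panel has no transition for the released acid. Succinyl-CoA and succinate are unsafe substitutes, since the product may never reach the mutase.
2. Repeat the incubation with 40 mM NaH¹³CO₃ to mark newly fixed carbon. Include 1 mM propionyl-CoA and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8.
3. Stop portions at 0, 5 and 10 minutes and dry them under nitrogen. Avoid hot acid, which decarboxylates malonates.
4. Heat with 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes to make the acid volatile.
5. Record m/z 289 and 290 by GC-MS. Check retention against standards, because succinate shares these ions.
6. Subtract natural M+1, about 24% of the 289 signal, from 290. An unlabeled standard gives your exact factor.
7. Score a qualitative positive if the excess grows and requires both ATP and propionyl-CoA. Experience across species is thin, so spike methylmalonyl-CoA into hot lysate to confirm that it yields methylmalonate.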